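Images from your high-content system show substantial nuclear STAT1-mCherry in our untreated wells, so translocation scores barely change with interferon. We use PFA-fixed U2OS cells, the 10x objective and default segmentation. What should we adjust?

Start with segmentation, since default masks at 10x often mix nuclear and cytoplasmic signal. Use 20x, confocal if available, shrink a Hoechst nuclear mask by two pixels, and score the background-subtracted ratio of nucleus to a narrow cytoplasmic ring.

Some resting nuclear STAT1 is normal, but overexpression can mask the response. Reanalyze your existing images by mCherry brightness, and if dim cells respond better, gate on them or make a low-expressing stable line.

Next, stain for pY701 with and without 30 minutes of 10 ng/ml IFNγ, permeabilizing with cold methanol after PFA. Positive untreated nuclei may reflect transfection-induced interferon, which a few hours of 1 µM ruxolitinib should silence and a stable line avoids. In some systems, overexpression itself causes Y701 phosphorylation without type I interferon signaling. Signal induced by empty vector suggests interferon, whereas signal that tracks STAT1-mCherry brightness and persists in IFNAR1 knockouts suggests overexpression, so try less plasmid. If pY701 responds but mCherry doesn't, blot for cleaved mCherry and fall back on staining endogenous STAT1.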